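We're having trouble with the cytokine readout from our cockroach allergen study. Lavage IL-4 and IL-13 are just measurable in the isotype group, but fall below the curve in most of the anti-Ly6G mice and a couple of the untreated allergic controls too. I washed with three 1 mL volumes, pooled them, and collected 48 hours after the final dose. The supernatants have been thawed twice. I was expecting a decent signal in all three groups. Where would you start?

I'd start with dilution. Pooling 3 mL can push IL-4 and IL-13 below the curve, and with even the isotype group barely measurable, small differences will decide which mice register. Next time, wash with 0.7 to 0.8 mL, keep that supernatant separate, and pool later washes only for cells.

Timing is next, as both cytokines, especially IL-4, have often fallen by 48 hours. Pilot a few allergic mice at 6 and 24 hours. Two thaws may have cost a little more, so freeze single-use aliquots at minus 80, with 0.1% BSA unless you need total protein.

For a quick check, spike a low standard into lavage and into kit diluent. Poor recovery in lavage suggests interference, which matching the standard diluent to your samples may fix. Good recovery points to low concentrations. Check eosinophils too, because low counts in allergic controls would suggest weak sensitisation or dosing.

For existing samples, use a high-sensitivity assay or concentrate five- to tenfold on 3 kDa filters, with a spiked recovery control. Otherwise, fall back on lung homogenate, lung qPCR or, in the next cohort, mediastinal node cells restimulated with cockroach extract for 72 to 96 hours.

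The anti-Ly6G reduction could be real, but these data can't establish it. Report those values as below quantification rather than zero. If it holds up, compare absolute eosinophil counts with the isotype group before crediting neutrophils. Eosinophils can make both cytokines, and in allergic lungs some may express Ly6G and be depleted too.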